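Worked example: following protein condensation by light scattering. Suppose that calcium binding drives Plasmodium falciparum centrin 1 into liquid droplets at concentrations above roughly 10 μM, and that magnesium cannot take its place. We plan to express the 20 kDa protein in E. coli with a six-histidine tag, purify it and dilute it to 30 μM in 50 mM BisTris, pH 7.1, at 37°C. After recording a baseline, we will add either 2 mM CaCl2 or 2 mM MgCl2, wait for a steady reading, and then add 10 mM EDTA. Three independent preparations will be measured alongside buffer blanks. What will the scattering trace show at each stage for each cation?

Scattering assays work best on dilute particles that stay suspended and unchanged while you read them. Centrin droplets will scatter strongly, but they can also fuse, settle and age. Over minutes, that should cause some drift rather than hide their appearance. A long wait could leave material that dissolves poorly, so add EDTA soon after the signal levels off.

The assay also assumes that your additions act on the protein's own metal sites. A histidine tag could interfere if it were bridged by metal, but it binds nickel and zinc far better than calcium or magnesium. It should not compete meaningfully with the EF hands, and any modest shift in the condensation threshold should be covered by working at three times that concentration.

The buffer is not quite inert either. BisTris binds calcium weakly, but that should leave roughly a few hundred micromolar free or more, with ample reserve for at most 120 μM of protein sites. Chelation by neutralized EDTA releases about 2 mM protons, lowering the pH by only roughly 0.1 unit.

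Expect a low, flat baseline in both samples. Calcium should produce a rapid rise to a plateau, possibly sagging as droplets settle. EDTA, in fivefold excess, should then bring the signal back to or near baseline as the droplets dissolve. With magnesium, the trace should stay at baseline through both additions, apart from small mixing blips, as should the blanks. This would show reversible, calcium-specific assembly, while the liquid character itself would be seen by microscopy.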